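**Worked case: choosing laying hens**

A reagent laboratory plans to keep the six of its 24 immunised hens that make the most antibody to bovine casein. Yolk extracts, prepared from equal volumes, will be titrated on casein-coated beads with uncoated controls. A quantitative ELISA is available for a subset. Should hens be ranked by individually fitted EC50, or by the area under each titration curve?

The options differ in whether they retain vertical scale. Dividing every point on a curve by ten divides its area by ten, but leaves its midpoint untouched. If extracts reach different maxima, EC50 could therefore favour a hen with a low plateau and cost the laboratory a better producer.

Human plasma on antigen beads can plateau at heights orders of magnitude apart, and area or near-plateau signal can then reflect antibody level much better than EC50. Because the cause is unknown, the same behaviour in yolk can only be suspected.

Area is the safer provisional choice. Subtract the uncoated-bead signal and integrate over the same log-dilution range for every hen. Overlay the unscaled curves, and compare both rankings with the ELISA by Spearman correlation. If plateaus differ widely and area agrees better, select the six by area.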